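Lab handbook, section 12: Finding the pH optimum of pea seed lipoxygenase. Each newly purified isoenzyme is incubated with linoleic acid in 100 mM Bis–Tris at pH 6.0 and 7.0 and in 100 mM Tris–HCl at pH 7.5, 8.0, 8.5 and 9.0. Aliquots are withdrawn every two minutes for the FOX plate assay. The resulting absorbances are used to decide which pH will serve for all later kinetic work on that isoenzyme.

Run a separate standard curve in each buffer at each pH before comparing activities. Excess acid does not equalize the color response, which can differ up to about twofold, so a shared curve can misplace the optimum.

1. Prepare six sets of standards and blanks from the reaction buffer batches at 100 mM, because even one buffer responds differently at different pH values. Prefer linoleic hydroperoxide, since cumene standards understate the product.
2. Make the reagent fresh, because ferrous iron oxidizes on standing. Use 2.0 mM ferrous sulfate, 0.29 mM xylenol orange and 440 mM perchloric acid in 9:1 methanol/water.
3. Dispense 150 µL onto 30 µL of sample, standard or enzyme-free control. Read all wells at 570 nm after 15 minutes at room temperature, so that development is comparable.
4. Fit each set's straight portion, since high concentrations flatten the response.
5. Divide control-subtracted absorbances by their own set's slope before calculating rates, because replication cannot remove a calibration error.
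6. Check a known product concentration in every solution, because the buffer effect is sparsely documented, and only with cumene hydroperoxide.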